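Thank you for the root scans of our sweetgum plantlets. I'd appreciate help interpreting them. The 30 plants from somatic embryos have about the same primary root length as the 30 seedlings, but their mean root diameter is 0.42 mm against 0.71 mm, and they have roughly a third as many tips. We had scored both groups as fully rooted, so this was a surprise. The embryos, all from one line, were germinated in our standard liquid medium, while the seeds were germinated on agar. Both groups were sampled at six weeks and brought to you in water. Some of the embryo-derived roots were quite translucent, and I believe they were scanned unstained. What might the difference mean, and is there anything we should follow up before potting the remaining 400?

Most likely the liquid medium produced thin, poorly branched, somewhat hyperhydric roots through poor aeration. However, medium, origin and genotype all differ between your groups, so we can't yet blame any one.

Unstained translucent roots can also scan too thin and lose laterals. Check five plants per group under a dissecting microscope, then stain with neutral red and rescan at identical settings.

Before potting all 400, pot 20 under a humidity dome alongside some seedlings. Move the rest to agar or moist sterile vermiculite in vented vessels for three to four weeks. If the pilot plants establish well, go ahead. Otherwise, wait for opaque roots with several laterals, which is also a better definition of rooted.

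Next round, split this line's embryos between liquid and agar to test the cause. If roots stay thin on both and you use sucrose, compare it with 30 g/L glucose, following survival in pots. Glucose gives black pepper somatic embryos sturdier roots, though sweetgum may differ.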